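A detector that depends on one property of its target is silent about forms lacking that property, and the silence is easily read as absence.

In photoelectron spectroscopy, a light pulse reveals excited molecules by ejecting their electrons. A slow intermediate can leave no trace, perhaps because the pulse is too low in energy to ionise it. The sequence then seems too fast, until light absorption is measured instead.

In immunoblotting, an antibody to a receptor's tag can detect newly made protein but fail, for reasons still unexplained, on the predominant mature form. The total reads low until another tag is probed. In both cases, progress comes from a different means of detection.

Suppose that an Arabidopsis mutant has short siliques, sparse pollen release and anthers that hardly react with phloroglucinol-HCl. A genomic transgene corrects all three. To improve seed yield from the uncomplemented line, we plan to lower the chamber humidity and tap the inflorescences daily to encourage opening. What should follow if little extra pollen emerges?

The treatment presumes a structural defect on the word of a single probe, which may be blind to a variant structure. Phloroglucinol corresponds to the pulse or antibody, and lignin poor in coniferaldehyde residues to the unseen form. Lignin loss may thus be overstated, and harsher drying wasted on anthers that already open.

Indeed, staining can almost disappear while autofluorescence persists, probably reflecting changed composition. Such anthers can open normally and release little because the pollen has aborted, though the frequency of this is unknown.

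Here a second detector is insufficient, since the claim concerns opening. Neither pallor nor joint rescue makes impaired dehiscence likely. Using at least three plants per genotype, compare autofluorescence (405 nm excitation, 420–530 nm collection), but also section stages 11 to 13 and Alexander-stain intact anthers. If the septum opens at 12, the stomium opens at 13 and the grains are green and collapsed, diagnose pollen abortion and report the staining separately.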